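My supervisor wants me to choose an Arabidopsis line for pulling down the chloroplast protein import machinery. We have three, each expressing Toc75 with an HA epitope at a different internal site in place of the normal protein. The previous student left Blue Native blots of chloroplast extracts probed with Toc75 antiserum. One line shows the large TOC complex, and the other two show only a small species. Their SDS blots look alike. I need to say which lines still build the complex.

It is tempting to reject those two lines, but I only know that one serum did not detect their complexes. The tag might disrupt its favored epitopes, and partner proteins might cover the remainder. Matching SDS signals tell me nothing about that.

Once I have confirmed envelope localization and solubility, my priority is a pair of native blots from each extract, using antiserum on one and anti-HA on the other. Wild type and the line with a visible complex will be controls. I will try several antibody concentrations and exposures. Any specific full-size band means some complex is there.

The HA antibody might also fail, so I will separately measure precursor import into isolated chloroplasts. Conductance would help less here, because Toc75 can form a pore without its partners. Only small forms with both probes, together with weakened import, would justify reporting impaired assembly or stability.

How often such blots mislead is not established. If my results disagree, I can check directly by running a second, SDS dimension and looking for Toc75 beneath the large complex's position.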